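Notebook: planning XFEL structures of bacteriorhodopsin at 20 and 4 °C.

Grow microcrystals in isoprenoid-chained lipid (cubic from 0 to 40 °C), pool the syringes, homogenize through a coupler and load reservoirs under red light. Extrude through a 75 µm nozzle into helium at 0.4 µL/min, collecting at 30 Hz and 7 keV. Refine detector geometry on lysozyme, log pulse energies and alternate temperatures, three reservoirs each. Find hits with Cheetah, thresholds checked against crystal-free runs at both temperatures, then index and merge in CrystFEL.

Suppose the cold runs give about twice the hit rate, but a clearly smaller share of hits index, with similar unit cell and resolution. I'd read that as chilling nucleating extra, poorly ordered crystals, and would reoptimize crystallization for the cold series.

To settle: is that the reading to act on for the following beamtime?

Let's start with what a hit means: Cheetah has found enough spots on a frame. Treating the indexed share as a measure of crystal quality assumes that those spots come from one protein crystal in a quiet carrier, so we need to ask whether that holds at 4 °C.

The usual carrier, monoolein, can form a strongly diffracting lamellar phase when chilled, especially in vacuum. Our lipid stays cubic to 0 °C, however, and we extrude into helium. The crystal-free runs also argue against false hits from lipid, ice or salt, provided they contained the same precipitant. Drifting pulse energy is covered by logging and alternation, and bacteriorhodopsin's usual indexing ambiguity affects merging rather than finding a lattice.

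Could we be shooting damaged material twice? The stream moves at roughly 1.5 millimetres per second, or 50 µm between pulses, which should clear a microfocused beam's damage zone during steady flow. Cooling could still change the stream's width or steadiness, putting more crystals in the beam without creating any.

That leaves the assumption of one crystal per frame. As a rough illustration with random arrivals, raising the hit rate from 30 to 60 percent raises the share of hits containing several crystals from about 17 to 39 percent. Overlapping patterns can defeat indexing even when every crystal is excellent. Both series come from one pool, and their similar cell and resolution fit this explanation, although those figures describe only the frames that indexed. Poorly ordered newcomers should give sparse or smeared spots at low angles, whereas overlaps should give crowded, sharp patterns.

I would not reoptimize crystallization on this evidence, because we risk altering good crystals to cure crowding. Instead, we should reprocess the existing frames with multiple-lattice indexing, comparing spot counts in the failures and successes. I am fairly confident that the disorder reading is premature, though only moderately sure that overlap is the cause.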